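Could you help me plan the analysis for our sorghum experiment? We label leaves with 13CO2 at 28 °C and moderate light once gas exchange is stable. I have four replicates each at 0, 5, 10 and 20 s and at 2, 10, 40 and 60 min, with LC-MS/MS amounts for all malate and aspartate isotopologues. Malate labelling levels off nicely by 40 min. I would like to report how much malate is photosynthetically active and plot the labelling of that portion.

Base the estimate on your first 20 seconds. Leaves probably hold photosynthetic malate that labels in seconds, other malate that labels in minutes, and nearly inert stores. Even a tidy plateau adds the first two together, so it is an upper bound. Aspartate lets you time the first alone, because it comes from the same oxaloacetate and is nearly all active.

1. Express the unlabelled form, m0, as a percentage of each compound in each sample.
2. Verify that aspartate m0 declines in a single phase, typically to below 10–20% by two minutes.
3. Plot malate m0 as y and aspartate m0 as x, keeping replicates separate. Fit y = a + bx to 0–20 s only, and inspect the residuals for curvature. Later samples can bring in the slower pools.
4. Report **100 − a** as the active percentage, with its confidence interval.
5. Multiply total malate T by (100 − a)/100 for the active amount. For your plot, subtract T × a/100 from the m0 amount, keep m1–m4 unchanged, and recompute the percentages.
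6. Look for corrected m0 nearing zero at about two minutes and m1 peaking around 75–90%. Later negative m0 values are expected and should not be read as photosynthetic kinetics. Early agreement with aspartate is built in, so it proves nothing.
7. Add the 0–5 s slopes of absolute malate and aspartate m1 amounts. The sum should at least match net CO2 assimilation. This tests the labelling only.

The result will be low if active malate turns over more slowly than aspartate, and high if much aspartate is inactive. Evidence across labs is mixed, so put 100 minus your plateau m0 beside it. That figure may be over twice as large or quite close. Repeat the estimate whenever you change species or conditions.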